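How could adding more DNA make a worse sequencing library? In rapid Nanopore preparation, extra extract means extra elution buffer, and the Qiagen EZ1 buffer reportedly inhibits the reaction, possibly through its sodium azide. Users therefore cap the extract volume and top up with water. The general point is that a reaction receives the whole liquid, although we calculate for just one ingredient.

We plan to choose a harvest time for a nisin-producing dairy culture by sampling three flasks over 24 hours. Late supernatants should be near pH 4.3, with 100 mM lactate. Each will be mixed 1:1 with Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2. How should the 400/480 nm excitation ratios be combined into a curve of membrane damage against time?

Here too the ingredient of interest comes in a liquid that may disturb the measurement, with nisin standing for the DNA and spent medium for the elution buffer. Because that medium sours as the culture ages, the disturbance would change along the time axis, and averaging flasks would preserve it. We might harvest at a peak that doesn't exist.

Specifically, acidic, lactate-rich supernatant can dim pHluorin2 and erase its two excitation peaks even in this buffer. Why is unknown, and unlike simple inhibition, it can either exaggerate or hide activity. Capping the volume would sacrifice nisin, so correct the pH instead.

Titrate every time point to pH 6.2 with NaOH. After 30 minutes with the cells, record fluorescence, F, at 520 nm with excitation at 400, 440 and 480 nm. Admit a well to the curve only if F440 is less than (F400 + F480)/2, and check and repeat the rest. Scale valid ratios from sterile medium (100% intact) to 10 µg/mL nisin (0%), then average across flasks.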